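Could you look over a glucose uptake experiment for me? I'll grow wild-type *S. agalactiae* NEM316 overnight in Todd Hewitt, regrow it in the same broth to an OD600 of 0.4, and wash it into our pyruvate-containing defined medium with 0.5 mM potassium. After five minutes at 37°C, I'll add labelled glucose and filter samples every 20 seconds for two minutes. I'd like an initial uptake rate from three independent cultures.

The usual first move is to plot retained label against time and take the early slope, and that is right for your experiment.

Defined medium becomes a genetic concern when NEM316 is cultured in it. Overnight passages in a glucose and pyruvate recipe at your potassium level enrich mutants of the fatty acid synthesis repressor FabT. Your cells do their growing in Todd Hewitt and spend only about seven minutes in warm defined medium, which allows no appreciable growth or enrichment.

1. Measure the OD600 of each washed suspension, and keep the warming time identical for all three.
2. Add the label, filter on schedule, and rinse each filter promptly.
3. Subtract the signal from a cell-free filter blank, and convert the remainder to moles of glucose.
4. Fit the initial linear portion of each time course.
5. Divide each slope by the product of OD600 and filtered volume.

Keep your preparation as written, and report the mean and standard deviation of the three normalized rates.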